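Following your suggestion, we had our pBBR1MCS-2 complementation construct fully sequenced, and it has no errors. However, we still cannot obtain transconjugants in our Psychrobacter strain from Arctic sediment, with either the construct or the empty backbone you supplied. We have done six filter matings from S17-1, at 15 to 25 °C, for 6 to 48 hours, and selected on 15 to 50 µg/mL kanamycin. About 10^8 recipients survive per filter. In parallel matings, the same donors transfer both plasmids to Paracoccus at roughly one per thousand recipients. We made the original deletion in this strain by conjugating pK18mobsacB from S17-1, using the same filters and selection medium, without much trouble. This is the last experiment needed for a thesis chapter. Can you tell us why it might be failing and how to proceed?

Most likely the pBBR1 replicon isn't maintained in your strain, so I would stop these matings and complement on the chromosome. Despite its broad host range, pBBR1MCS-2 can fail to replicate in Psychrobacter, and then no mating conditions will help. It does work in some strains and results vary between labs, so the cause needs checking in yours, as described at the end.

Your pK18mobsacB result shows that transfer and kanamycin selection work, and that vector integrates without needing to replicate. Failure of the empty backbone also rules out your insert as the explanation. Restriction of sites specific to pBBR1MCS-2, or incompatibility with a resident plasmid, is less likely, and the same approach should avoid both.

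1. Clone the gene with its native promoter into pK18mobsacB, between flanks of about 1 kb from a neutral site, such as the gap between two convergent genes. About 300 bp of upstream sequence usually covers the promoter. If the gene lies within an operon, use the operon's promoter.
2. Mate from S17-1 into the mutant under the conditions that produced your deletion. Include the original deletion plasmid as a positive control, since it can still integrate through its flanks.
3. Confirm integration by PCR, grow without kanamycin, and counterselect on sucrose as before. Screen 20 to 50 kanamycin-sensitive colonies, because some will have reverted to the mutant arrangement.
4. Sequence across the insertion, confirm that the original deletion remains, and compare wild type, mutant and two independent complemented clones. If rescue fails, check expression by RT-PCR and consider polar effects on downstream genes.

Allow roughly four to six weeks. If time is tight, a verified single crossover carrying the whole gene and promoter can serve, kept on kanamycin and compared with an integrant lacking the gene.

As a backup, I would build a construct in parallel that restores the gene at its original locus, with a silent change to distinguish it from wild type. That excludes secondary mutations, although it doesn't exclude polarity.

Should you need a plasmid, request a shuttle vector with a native Psychrobacter replicon, such as pPS-BR, or add a Psychrobacter plasmid's rep gene, promoter and origin to your backbone. Test it empty first, alongside plain pBBR1MCS-2. Colonies with only the shuttle would support replication as the cause. Before cloning into it, recover the intact plasmid and check that it is retained for the length of your assay.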